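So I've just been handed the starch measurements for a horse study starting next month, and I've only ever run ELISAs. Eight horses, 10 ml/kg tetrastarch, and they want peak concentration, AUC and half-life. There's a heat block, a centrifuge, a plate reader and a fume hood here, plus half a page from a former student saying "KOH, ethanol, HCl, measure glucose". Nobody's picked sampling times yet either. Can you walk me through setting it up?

That note describes the standard method, and your equipment will do. KOH digests protein and destroys free glucose, ethanol precipitates the starch, and HCl releases glucose and hydroxyethylglucose. You need to measure both. I would start with these conditions:

1. Sample before dosing, at the end of infusion, then at 15 and 30 minutes and 1, 2, 4, 6, 8, 12, 24 and 48 hours. Use the opposite jugular, record actual times, and freeze heparinised plasma in aliquots.

2. Make standards from the infusion bag in ice-cold blank horse plasma, covering 0.25 to 15 mg/ml plus a zero, and process immediately. With a 6% product, expect peaks of roughly 8 to 10 mg/ml. Take standards, three control levels and samples through everything in duplicate.

3. Heat 200 µl plasma with 100 µl of 35% KOH at 100°C for 45 minutes. Use screw-cap polypropylene tubes, the hood, gloves and goggles.

4. Cool, add 1.5 ml ethanol, and refrigerate overnight. Spin at about 10,000 g for 10 minutes, wash with cold ethanol, respin and air-dry. Mark each tube's outer side, because the pellet is easily lost.

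5. Add 250 µl of 2 M HCl and heat at 100°C for two hours.

6. Cool, add 250 µl of 2 M NaOH, and make up to 1 ml with pH 7.5 buffer. Check the pH.

7. Measure total glucose with o-toluidine reagent, heating in the hood because it is carcinogenic and corrosive. Dilute as needed and read against your starch curve, since glucose standards underestimate starch.

8. Compare with a hexokinase kit at 340 nm in a UV-compatible plate, or glucose oxidase if your reader lacks 340 nm. Both miss hydroxyethylglucose, whose share can rise during infusion, so even the peak may read low. The gap in horses is uncertain, so check early and late samples. Fresh spikes should agree.

Do three practice runs on spiked plasma first, aiming for 85 to 115% of nominal and CVs below 15%. The lowest standard within 20% on both accuracy and precision is your quantification limit.

Run each horse in one batch. Using o-toluidine values throughout, report the observed peak, trapezoidal AUC, and half-life from at least three quantifiable terminal points on a log plot. Assay the first horse early so you can still adjust the sampling times.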